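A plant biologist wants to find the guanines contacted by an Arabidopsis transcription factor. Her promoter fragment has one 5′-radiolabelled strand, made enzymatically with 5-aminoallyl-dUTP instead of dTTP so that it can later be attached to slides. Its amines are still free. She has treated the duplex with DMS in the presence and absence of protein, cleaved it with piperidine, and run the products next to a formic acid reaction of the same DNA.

The assignment rule can be built up from what makes a fragment visible.

First, a break that destroys residue n leaves n−1 nucleotides attached to the label. When most molecules remain uncut, a lane is therefore an ordered list of cleavable sites, with those nearest the 5′ end at the bottom.

Second, the chemistry determines which sites enter that list. Ordinary DNA gives A+G with formic acid and G with DMS. Aminoallyl-dU, written X, also gives bands in both after piperidine treatment. Her lists are consequently A+G+X and G+X.

Third, consider a guanine that is the kth from the label and has m X residues before it. It produces DMS band number k + m. Someone counting only guanines would call it guanine k + m, placing it m guanines too far toward the 3′ end. The ladder suffers the corresponding error in purines. Because m grows along the strand, no single offset repairs the map, and the protein could be assigned to the wrong motif.

She should therefore list every A, G and X before labelling the image. Since short fragments may be missing, she should anchor on an unmistakable cluster and work outward. Bands strong only in the ladder are A, while shared bands are identified as G or X from the sequence. The resolved ladder should contain as many bands as that stretch has A, G and X residues.

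Finally, only G bands measure guanine N7 accessibility. She should subtract background, divide by total lane signal, and calculate 1 − (intensity with protein / intensity without protein) at each G. High values identify candidate contacts. X bands are marked separately.

The premise that X cleaves has only narrow, qualitative support from aptamer DNA, and its strength in a duplex is uncertain. She can test it by probing the fragment made with dTTP, comparing patterns rather than exact mobilities.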